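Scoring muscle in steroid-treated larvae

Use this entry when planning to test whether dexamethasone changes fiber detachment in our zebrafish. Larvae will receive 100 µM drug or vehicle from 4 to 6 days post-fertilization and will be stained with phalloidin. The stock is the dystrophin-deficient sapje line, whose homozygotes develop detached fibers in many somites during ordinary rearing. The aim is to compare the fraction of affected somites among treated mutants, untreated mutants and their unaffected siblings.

1. Decide whether there will be damage to score. In otherwise healthy larvae, this steroid course leaves fibers looking intact, and susceptibility comparisons can call for a last hour at 39 °C. Sapje fibers already detach extensively at rest, so direct fixation is sufficient here.

2. Distribute each clutch randomly between drug and vehicle. Severity varies among larvae, and random allocation keeps that variation from favoring one treatment.

3. Maintain all dishes at 28.5 °C and handle them gently. Extra stress could create new lesions on top of those you mean to compare.

4. Anesthetize and fix all groups at the same age on day 6. Dystrophic damage changes over time, so collection times must match.

5. Stain, code the samples, and examine the same somites in every fish. Coding keeps expectations out of the count, and a fixed region makes the fractions comparable.

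6. Confirm genotypes and calculate one fraction per larva, since somites within a fish are not independent. Compare the groups using these directly fixed samples.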